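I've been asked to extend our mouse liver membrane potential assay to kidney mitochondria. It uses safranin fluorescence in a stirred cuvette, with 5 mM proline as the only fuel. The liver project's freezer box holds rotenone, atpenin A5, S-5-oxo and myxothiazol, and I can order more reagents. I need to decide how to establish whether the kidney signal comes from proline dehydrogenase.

I'm moving a set of tools into a new tissue, and the evidence that they work doesn't automatically move with them. An inhibitor that fails gives no warning. The trace just stays level, and its target appears to be uninvolved.

Of the four in the box, only S-5-oxo is aimed at the enzyme itself, so the attribution would hang on it. If polarization held after I added it, I'd be tempted to write that kidney differs from liver in how it uses proline.

That would be unsafe. With 10 mM S-5-oxo, proline-driven respiration falls in mouse liver mitochondria and hardly moves in kidney, whereas tetrahydro-2-furoic acid (THFA) lowers both. I can't explain this. Poor entry seems unlikely to be the whole story, since S-5-oxo is also weak after permeabilization. Safranin might reveal a small effect that respiration misses, but no effect wouldn't exclude the enzyme.

I'll order THFA and test 2, 5 and 10 mM, keeping proline at 5 mM throughout. In separate cuvettes I'll check that polarization survives rotenone and atpenin A5 and collapses with myxothiazol. Any S-5-oxo runs will have liver alongside as a positive control. If the kidney signal shows that pattern and responds to THFA, I'll assign it to proline dehydrogenase whatever S-5-oxo does.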